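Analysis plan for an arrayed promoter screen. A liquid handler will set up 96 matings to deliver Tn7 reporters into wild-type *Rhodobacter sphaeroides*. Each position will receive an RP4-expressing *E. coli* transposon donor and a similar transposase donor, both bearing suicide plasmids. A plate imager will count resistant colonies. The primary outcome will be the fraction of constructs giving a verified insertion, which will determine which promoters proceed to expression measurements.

Every mating will also receive a pEVS104 conjugal helper from the first run. In this host, two RP4 donors alone can give zero colonies, so blank positions could wrongly condemn usable constructs. The apparently redundant helper restores recovery, though how is unresolved. Only insertions confirmed by junction PCR will count.

Positions with too few colonies will be repeated in a recipient pre-expressing tnsABCD from replicating pTNS++, which yields substantially more integrants than triparental mating. We will report the two routes separately, and cure pTNS++ from those clones before measuring expression.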